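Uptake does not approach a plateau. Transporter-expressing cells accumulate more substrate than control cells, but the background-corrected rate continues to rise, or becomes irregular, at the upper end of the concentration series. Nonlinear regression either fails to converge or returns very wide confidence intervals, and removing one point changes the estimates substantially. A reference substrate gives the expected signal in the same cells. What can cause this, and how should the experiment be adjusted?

Most likely the substrate has low affinity, and its specific uptake is lost in the background before saturation is reached. The reference result shows that the transporter works. Plot control and expressing cells separately to distinguish these causes:

1. The range is too low if the corrected rate rises smoothly. Use eight to ten concentrations, reaching about five times the suspected Km if solubility permits.

2. Background dominates if the two curves are close relative to their scatter. Add replicates, wash rapidly with ice-cold buffer, and increase expression. With radiotracer, check that counts remain adequate and correct for specific activity at each concentration.

3. Precipitation or cell damage is likely if both curves become erratic. Measure the top solution before and after centrifugation, check protein per well, and match pH and solvent throughout. Drop concentrations that fail these checks.

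4. The incubation is too long if uptake bends with time. Test low and high concentrations, then choose a time that is linear for both.

Check solubility first, since it needs no cells. Then repeat and fit both datasets together, with a shared linear background plus a Michaelis-Menten term for expressing cells.

If solubility limits a weak acid such as urate, alkaline buffer can extend the range. Urate uptake by SVCT1 tolerates five minutes at pH 10, but other transporters may not, so first compare background-corrected tracer uptake at pH 7.4 and 10. If it is similar and cells stay intact, run the series at pH 10 and report the constants as pH 10 values.

If there is still no curvature at the solubility limit, report the initial slope as Vmax/Km and state that saturation was not reached. Inhibition of reference substrate uptake can provide an apparent Ki, although this need not equal Km.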